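A glance at gadolinium-treated Hydra suggests that its cells are drinking far more, because they bear many more of the cups that engulf fluid. Dye-filled vesicles, however, show no detectable gain. The cups may abort, or the dye may stay dim, and the reason remains unsettled.

Virus binding can mislead too. Cytomegalovirus exposed to an entry inhibitor may attach normally on ice but be poorly retained at 37°C, possibly because only warmth brings a firmer stage of binding. Both readouts record an opening step, and may give too hopeful a picture of what follows. We ask users to bear this in mind for requests like the following.

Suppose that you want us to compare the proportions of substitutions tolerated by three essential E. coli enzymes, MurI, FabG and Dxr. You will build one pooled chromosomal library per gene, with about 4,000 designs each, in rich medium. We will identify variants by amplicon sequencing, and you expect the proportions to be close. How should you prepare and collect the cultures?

A read from a newly recovered library is the equivalent of a cup or a loosely tethered particle. The completed process is a lineage that keeps growing. Defective variants can remain through two days of recovery, probably because of excess enzyme capacity, and the speed of their removal depends on the gene. Early collection thus overstates tolerance by unequal amounts, enough to risk reversing a close ranking.

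Save a recovery sample, then expand overnight to give generation zero. Split each library into three cultures, hold OD600 at or below 0.5, and transfer about four million edited cells each time, allowing for the unedited ones. Send pellets from generations 0, 5, 10 and 15, and keep the cultures going. We will call tolerance at a shared endpoint where dropout has plateaued in every library, and request later samples if any is still losing variants.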